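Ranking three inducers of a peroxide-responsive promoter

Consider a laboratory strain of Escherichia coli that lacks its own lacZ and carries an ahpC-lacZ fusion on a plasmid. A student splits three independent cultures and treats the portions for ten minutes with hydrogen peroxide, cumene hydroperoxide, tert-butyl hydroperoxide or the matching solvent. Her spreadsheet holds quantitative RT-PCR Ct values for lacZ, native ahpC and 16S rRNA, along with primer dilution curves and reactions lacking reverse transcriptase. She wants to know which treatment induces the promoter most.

The standard relative expression calculation answers this question. Oxidants complicate a lacZ experiment when the readout is β-galactosidase activity, since they can inactivate the enzyme or impair translation, concealing a different amount of induction for each agent. The student's measurements are all of RNA. They do not require working β-galactosidase, so tests of enzyme damage would add nothing, and she can proceed as follows.

1. Inspect the reactions lacking reverse transcriptase. They should show no signal, or cross the threshold much later than the samples. Otherwise, remove the contaminating DNA and repeat the measurement.

2. Use the dilution curves to confirm that each primer pair approximately doubles its product in every cycle. The formula below assumes this efficiency.

3. Check that the 16S rRNA Ct stays steady across treatments at equal RNA input.

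4. Average the technical replicates. For each sample, calculate ΔCt = Ct(target) − Ct(16S), treating lacZ and ahpC separately.

5. Pair each treated portion with the solvent portion from the same culture, and calculate fold induction = 2^(ΔCt control − ΔCt treated). Each cycle of difference represents a doubling.

6. Average the ΔCt differences across the three cultures and calculate their uncertainty on that scale. Then convert the mean and its limits to folds.

7. Order the treatments by fold induction, leaving unresolved any pair that replicate scatter does not separate.

8. Report both transcripts. A promoter on a plasmid can behave differently from its chromosomal copy, so use lacZ to describe the construct and ahpC to describe the native gene.

The resulting order can be read directly as a ranking of transcript induction. It applies to the doses used and the ten-minute exposure, both of which belong in the figure legend.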